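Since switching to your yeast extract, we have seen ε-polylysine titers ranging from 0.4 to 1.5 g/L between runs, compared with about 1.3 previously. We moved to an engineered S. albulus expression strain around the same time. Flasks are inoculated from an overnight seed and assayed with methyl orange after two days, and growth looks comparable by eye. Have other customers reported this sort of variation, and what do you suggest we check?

My best guess is that the new strain or its seed culture is behind the variation, although the yeast extract could contribute, since both changed together. I don't have customer reports to consult, so ask technical support to check your lot numbers against their records. If titers vary within one lot, the extract is unlikely to be the main cause.

I would check these in order:

1. Seed condition and strain stability. Overnight seeds vary in maturity, and cells that lose the construct can take over. Start each run from a single-use aliquot of one verified spore stock, maintain selection in the seed, and fix its age and transfer volume, typically 5 to 8%.

2. Culture pH and harvest time. ε-Polylysine accumulates at around pH 4 and can be degraded as the pH rises after glucose runs out. Measure pH, glucose, dry weight and titer at 24, 48, 72 and 96 hours. Harvest later if acidification is slow, or feed glucose if it is exhausted.

3. Aeration. Use identical baffled flasks at 10 to 20% fill and about 200 rpm, since production needs plenty of oxygen.

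4. The assay. Methyl orange has a narrow linear range and is affected by pH and medium components. Read two dilutions in phosphate buffer, with fresh standards, a medium blank and a spiked sample.

5. The extract. Lots differ in amino nitrogen and buffering. If titer tracks the lot, reserve a good one and keep autoclaving consistent, with glucose sterilized separately.

The quickest way to separate these is to run both strains in both extracts, in triplicate, splitting one seed per strain between the media. Repeat with two more independent seeds. Differences between seeds point to the inoculum, scatter confined to the engineered strain suggests instability, and a drop in both strains implicates the extract. In that case, try 0.5, 1 and 1.5 times your usual concentration and request another lot.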